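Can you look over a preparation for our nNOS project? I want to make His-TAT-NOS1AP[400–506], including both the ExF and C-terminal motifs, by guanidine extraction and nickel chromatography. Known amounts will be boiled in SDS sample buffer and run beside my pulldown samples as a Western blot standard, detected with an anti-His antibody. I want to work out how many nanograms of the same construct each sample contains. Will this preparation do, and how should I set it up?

Yes, it will do. The purification route matters when this fragment has to occupy the nNOS PDZ pocket, because denaturing preparations compete there much more weakly than native ones. Your standard will be boiled in SDS and never has to bind nNOS, so its ability to compete has no bearing on the measurement.

Purify it as planned, then remove the guanidine, which precipitates with SDS. Clarify the stock and check on a stained gel that it runs as one band at the expected position. Measure its concentration with an assay compatible with the final buffer, and freeze single-use aliquots.

For each blot, prepare five or six twofold dilutions spanning the amounts you expect. Boil standards and samples in the same loading buffer, and run and transfer them together. Image without saturation, subtract background, and plot band intensity against nanograms loaded. Read the unknowns from the linear part of the curve, diluting and rerunning any above it.

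Go ahead with the guanidine preparation, without a native comparison or an occupancy assay.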